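A single helix near the tail fixes certain proteins in a membrane. Experimenters often delete it for yeast two-hybrid tests, which report binding in the nucleus. Genuine interactions can then disappear, possibly because the deleted region formed part of the interface or lined the partners up.

A comparable loss follows the enzymatic removal of terminal sugars from one variant of antitrypsin. A fucose deeper in the chain stays attached but no longer promotes binding to elastase, probably because its role was to position the ends. In each case, a convenient preparation sacrifices context and makes an interaction look weaker than it is.

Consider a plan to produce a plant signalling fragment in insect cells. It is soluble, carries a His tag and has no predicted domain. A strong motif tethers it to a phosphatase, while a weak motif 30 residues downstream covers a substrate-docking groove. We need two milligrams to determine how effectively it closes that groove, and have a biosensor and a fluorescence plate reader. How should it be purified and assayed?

The context here is the stretch between the motifs. Its apparent disorder invites boiling or urea extraction, but it may contain local structure that places the second motif over the groove. Losing that would leave tethering intact and make the fragment seem a poor regulator. This is only a suspicion, drawn from one other protein pair. Unlike the deletions above, the damage would leave the mass unchanged.

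Such a fragment may need a conformation that does not return when denaturant is removed. Lyse the cells gently in the cold and purify on nickel without urea, guanidine or heat. Do not rely on the biosensor, whose signal may mostly reflect tethering. Measure the Kd of a groove-specific fluorescent probe, then titrate the fragment against it. To settle whether denaturation matters, unfold and dialyse one aliquot, and compare its competition curve with that of untreated material.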